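# Freezing IgG for glycan array screening

## What goes wrong when IgG is frozen in plain buffer?

IgG frozen on dry ice at 1 mg/mL in PBS gains false signals on neoglycoprotein arrays, and these grow with each freeze–thaw cycle. They can look selective, and the analytical size-exclusion chromatography (SEC) trace still looks normal. Five minutes at pH 2.5 also creates false signals. Bench experience suggests that about half of a stored, yeast-expressed, Protein A-purified panel may show suspect binding.

Freezing and acid each cause artifacts, possibly through aggregation or partial unfolding, but that mechanism has not been shown. Acidification from freezing phosphate or from dry ice is another unproven contributor, so changing the buffer or freezing method might help.

## How should I prepare samples?

Neutralize acid eluates promptly, but do not assume that prevents damage. Following elution with preparative SEC is a workable way to get clean starting material. Measure concentration and reserve an unfrozen portion.

Before the first freeze, add trehalose to 0.2 M or bovine serum albumin (BSA) to 1%. Both reduce freeze–thaw artifacts. Mix one volume of 1 M trehalose with four of antibody, or one volume of 10% BSA with nine, and correct for dilution. Choose trehalose if you will later measure absorbance, run SEC or label the antibody. Store single-use aliquots at −80 °C.

Protection is not established for long-term storage, slow freezing or other isotypes.

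## Which signals should I distrust?

Freezing produces binding to dinitrophenylated BSA (DNP-BSA) and the α2-8, α2-4-linked Kdo trisaccharide. Acid can produce these signals too, plus binding to a highly charged glycosaminoglycan and to Galα1–4Gal on the carboxyethylthioethyl (CETE) linker. Other arrays may have different vulnerable spots.

Be suspicious when an antibody binds one of these but ignores close relatives or the same glycan on another linker. DNP-BSA binding alone does not prove damage, because polyreactive antibodies bind it too. Artifact patterns after acid vary between antibodies, so a clean control cannot clear every sample.

Repurify suspect antibodies by preparative SEC and retest them. This can clear false signals, though rescue of freeze damage specifically is not established.

## How do I check my own routine?

Array unfrozen, plain-frozen and stabilizer-frozen portions of your IgG and a protein-specific control, matching your usual freeze–thaw count. If only plain freezing adds signals, use stabilizer and flag those spots. If they persist, switch stabilizers or avoid freezing. If suspect signals precede freezing, repurify. If everything stays clean, plain freezing suits that antibody. If you cannot check, add stabilizer.

For large panels, excluding antibodies that bind only the artifact-prone glycan spots is workable, but may discard true binders. Repurify and retest any antibody that matters before rejecting it.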